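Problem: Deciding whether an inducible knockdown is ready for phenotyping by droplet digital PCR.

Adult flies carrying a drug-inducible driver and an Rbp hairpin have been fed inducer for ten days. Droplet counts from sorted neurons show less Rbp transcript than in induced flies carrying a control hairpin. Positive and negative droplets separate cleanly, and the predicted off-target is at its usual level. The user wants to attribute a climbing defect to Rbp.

Assessment: The assay list is incomplete. Ten days allows other release components to decline, and precise counting of Rbp reveals nothing about them. Rbp knockdown can cost neurons around half their unc-13 transcript, with protein loss approaching that from unc-13 RNAi. It can also reduce cac and Rim. Support comes from larval motor neurons, so check adults directly.

Action:

1. Run unc-13, cac and Rim as primary assays. For climbing, add Shaker, Shab, Hk, qvr and SKIP, with para to flag a global decline.
2. Divide each concentration by the geometric mean of stable reference concentrations, then take the knockdown-to-control ratio.
3. Calculate confidence intervals across independent fly collections, using enough to resolve a 30–50% loss. Pass a partner only if its interval excludes a meaningful reduction.
4. Verify reductions by totaling antibody signal per Brp-marked active zone, ideally beside a direct knockdown of that partner.

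Interpretation: When partners are down, assign the climbing defect to a combined perturbation. Check specificity with a non-overlapping hairpin, and restore the partner to learn how much it contributes.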